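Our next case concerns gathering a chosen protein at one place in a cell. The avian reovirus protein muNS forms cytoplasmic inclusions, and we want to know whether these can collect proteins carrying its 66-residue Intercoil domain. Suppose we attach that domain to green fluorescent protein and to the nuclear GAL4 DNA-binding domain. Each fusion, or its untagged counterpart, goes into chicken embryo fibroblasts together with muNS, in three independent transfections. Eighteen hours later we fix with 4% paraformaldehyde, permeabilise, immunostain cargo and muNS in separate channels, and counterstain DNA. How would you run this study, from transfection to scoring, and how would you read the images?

I first wonder whether Intercoil could clump its cargo or disrupt GAL4 import by itself. To mislead me, it would have to produce large cytoplasmic bodies resembling inclusions. That seems unlikely for a short domain lacking the other regions muNS needs to build them, and modest self-association would not do it. Expressing each fusion without muNS checks this.

I also notice that a polyclonal muNS antibody could recognise the tag, making the channels overlap automatically. That matters only if the fusion forms bodies alone, so the same control covers it, although I would prefer an antibody against another part of muNS.

I would transfect each tagged and untagged cargo with and without muNS, keeping total DNA constant, then fix at 18 hours, permeabilise and stain as planned. Using confocal sections at fixed settings, with single-stain controls, I would outline inclusions in the muNS channel and measure cargo intensity against adjacent cytoplasm in roughly 100 co-expressing cells per condition per transfection. I expect untagged GFP to remain diffuse, untagged GAL4 to remain nuclear, and both fusions to concentrate in inclusions, perhaps with some GAL4 fusion still in the nucleus. I would read enrichment requiring both tag and muNS as Intercoil-directed recruitment.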